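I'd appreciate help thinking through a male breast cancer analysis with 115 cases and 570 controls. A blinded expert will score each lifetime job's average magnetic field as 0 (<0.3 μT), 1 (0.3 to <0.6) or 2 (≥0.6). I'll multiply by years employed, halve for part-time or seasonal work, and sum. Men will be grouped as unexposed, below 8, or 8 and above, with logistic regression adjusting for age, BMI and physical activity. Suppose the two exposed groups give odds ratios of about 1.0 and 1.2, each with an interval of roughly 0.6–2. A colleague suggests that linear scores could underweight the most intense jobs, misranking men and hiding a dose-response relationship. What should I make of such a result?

The colleague's concern depends on how many men different weights would move. Taking rough band averages of 0.15, 0.45 and 1 μT, the excesses over background are 0.3 and 0.85 μT, a ratio near three rather than the assigned two. Some underweighting is therefore plausible.

However, the score only sorts men into three groups. The top group is already reached after four full-time years in an intense job, or eight in a moderate one. Doubling the intense weight to four would mainly move men with two to four years of intense work, probably a small fraction of those exposed. Longer-serving men are already at the top, and nobody crosses between exposed and unexposed. With perhaps 15 to 25 cases per exposed group, moving two or three cases along with their corresponding controls would change little relative to intervals of 0.6–2. The combined exposed odds ratio would remain near 1.1 under any positive weights.

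The top category also saturates, treating four intense years like forty. A large risk confined to a few extreme careers could be diluted, but such careers would probably contribute only a handful of cases, too few for any scoring to resolve.

The result should be read as showing no clear association or dose-response trend, while remaining compatible with a modest increase, up to about twofold. Linear scoring is unlikely to be concealing a gradient that these data could detect. A prespecified rerun with weights of 0, 1 and 4 is a reasonable check and will probably give much the same answer.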